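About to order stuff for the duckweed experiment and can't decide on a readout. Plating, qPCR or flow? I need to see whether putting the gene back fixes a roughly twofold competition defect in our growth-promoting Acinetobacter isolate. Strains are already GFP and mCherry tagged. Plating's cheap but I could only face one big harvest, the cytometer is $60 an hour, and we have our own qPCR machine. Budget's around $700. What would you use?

I'd use flow, with a little plating as a check. Your strains are already tagged, and counting thousands of cells per sample cheaply leaves you room for the independent repeats that a twofold effect needs.

1. Compete wild type against the mutant, the complemented strain and oppositely tagged wild type, which reveals any marker cost. Use six wells per mix in three independent runs, with a fixed harvest day.
2. Spend one hour on a pilot with each single colour, untagged cells and uninoculated duckweed. Confirm that the instrument has a laser around 561 nm, since 488 nm excites mCherry poorly, and that you can gate out chlorophyll debris.
3. Rinse about ten fronds per well, homogenize in 0.5 to 1 mL of PBS and filter through 35 to 40 µm mesh. Collect around 10,000 fluorescent cells, diluting if you see many double positives.
4. Measure each inoculum too, divide output ratios by input ratios, and compare log indices within runs.
5. Plate a handful of samples from the first run to confirm that the ratios agree.

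Allow about two hours per run. With the pilot, that's $420, leaving $280 for consumables and a spare session. Have everything filtered before the clock starts.

Plating is the better choice if the pilot shows dim cells or stubborn clumps. In that case, start three independently inoculated sets for your one big harvest and count about 200 colonies per sample by fluorescence. I'd choose qPCR only if the bacteria won't come off the plants or you need to freeze samples, because twofold is just one cycle and partial rescue would be hard to resolve.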